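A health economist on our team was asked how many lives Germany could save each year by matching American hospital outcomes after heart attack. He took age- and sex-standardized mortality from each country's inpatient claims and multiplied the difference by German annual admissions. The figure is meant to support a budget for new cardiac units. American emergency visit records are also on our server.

Most people would begin with that same multiplication, but it turns a billing difference into lives saved. German inpatient claims normally include people who die soon after arrival, while American hospitals may bill them as outpatients. Losing around a tenth of American deaths can inflate the gap by a considerably larger fraction, and the budget inherits that error.

He should first count American emergency deaths without admission with infarction listed first, E. With D inpatient deaths within 30 days and N inpatient cases, the American rate becomes (D + E)/(N + E). Emergency patients transferred or discharged alive stay out. He should then standardize again, with the same transfer rules, and multiply the new difference by German admissions.

As a check, he can remove all same-day stays from both countries and see whether the mortality ratio moves similarly. Those reduced rates understate absolute mortality, so they should not supply the headline count.

The briefing should show the original and corrected figures without calling either preventable deaths. Severity, coding, length of stay and prehospital mortality remain possible explanations.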